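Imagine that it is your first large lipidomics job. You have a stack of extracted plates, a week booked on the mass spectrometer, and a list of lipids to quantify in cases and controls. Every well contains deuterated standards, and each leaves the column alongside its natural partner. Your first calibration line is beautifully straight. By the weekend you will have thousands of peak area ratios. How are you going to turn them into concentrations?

Most of you would use that first line, reasoning that the labelled partner cancels any instrument changes. It cancels a lot, but the ratio itself can still creep, most often among sphingolipids. Let the slope grow by a quarter, and your last samples read a quarter too high, with perfectly lovely peaks.

So put a complete set of standards on every plate, evenly through the week. Fit each set separately, weighting by one over concentration. Then, and this is the part to remember, give each sample the acceptable curve nearest to it in time on that instrument. With standards in analyte-free matrix, subtract the intercept from the sample's ratio and divide by the slope. Don't average the curves, because the trend will survive.

Randomise your cases and controls, and spread about six pooled quality controls across each plate. After conversion, those should lie flat over time, with a coefficient of variation within 25% for discovery work. We don't have an established cause for this drift, and a short run may escape it. Plot your slopes and find out.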